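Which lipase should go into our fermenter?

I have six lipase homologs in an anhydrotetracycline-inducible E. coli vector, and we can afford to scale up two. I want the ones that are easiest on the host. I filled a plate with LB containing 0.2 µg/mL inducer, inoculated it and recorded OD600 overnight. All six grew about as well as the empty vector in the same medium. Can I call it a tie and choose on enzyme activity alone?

Best answer: You cannot call a tie yet, because your reference may have been struggling too. When anhydrotetracycline is present from inoculation, even an empty tet vector can hold E. coli back. A burdensome lipase can look harmless beside that control.

Repeat the screen with the inducer left out of the starting medium. Start three independent cultures per plasmid at OD600 0.05 and wait until each reaches 0.5. Only then divide it, giving one portion 0.2 µg/mL inducer and the other solvent.

Two hours later, work out D = log2(final OD / OD at induction) for both portions, diluting dense samples before reading. Score each culture as induced D minus solvent D. The empty vector should score about zero. If it does not, reduce the dose or induce later before ranking anything.

Favor the lipases that score closest to the vector, provided they are actually being made. The evidence for 0.5 is narrow, and a short window can miss mild burdens, so recheck your finalists and the vector in the fermenter medium.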